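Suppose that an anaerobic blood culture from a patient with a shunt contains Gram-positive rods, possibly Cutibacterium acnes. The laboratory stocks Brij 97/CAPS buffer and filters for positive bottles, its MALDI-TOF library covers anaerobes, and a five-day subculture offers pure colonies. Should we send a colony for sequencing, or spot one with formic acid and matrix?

Blood culture identification often involves clearing away unwanted material, and such treatments can remove the wanted material too, making it seem absent. For that to happen, however, the sample must pass through the treatment.

With broth, it does. Two minutes in this buffer at pH 11.7, followed by filtration, can prevent identification of C. acnes despite its thick wall, reportedly by lysing it. Laboratories' results are mixed, so anyone working directly from bottles should test each target species.

Here the starting material is a colony. There is no blood to remove, so the cells meet neither buffer nor filter, and whatever formic acid releases stays on the target. Sequencing would add needless delay. Smear a colony thinly, add 0.5 µL of formic acid, let it dry, cover it with 1 µL of matrix and read as usual.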